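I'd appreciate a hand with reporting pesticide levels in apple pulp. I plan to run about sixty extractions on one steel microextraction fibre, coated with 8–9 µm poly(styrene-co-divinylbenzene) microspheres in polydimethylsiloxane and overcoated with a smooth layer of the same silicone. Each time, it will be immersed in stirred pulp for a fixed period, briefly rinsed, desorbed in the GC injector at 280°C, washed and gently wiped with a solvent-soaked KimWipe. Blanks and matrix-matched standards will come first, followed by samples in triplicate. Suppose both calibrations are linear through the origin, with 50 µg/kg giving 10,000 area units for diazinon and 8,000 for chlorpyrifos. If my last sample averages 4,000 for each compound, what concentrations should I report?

Let's start with the slopes. Diazinon gives 10,000 divided by 50, or 200 area units per µg/kg, and chlorpyrifos gives 160. Because the standards come first, we need the fibre to respond the same way at the end, so we should follow what touches it.

The wipe could abrade the coating, and the solvent could swell it. But the tissue meets a smooth silicone overcoat, with the sorbent microspheres embedded underneath, and brief swelling reverses as the solvent evaporates. To shift our answer by 10–20%, we would need an appreciable change in the overcoat's thickness or loss of sorbent. Gentle wiping over about sixty cycles is unlikely to do that, provided the fibre dries before reuse.

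Next, the pulp leaves sugars and pectin that could bake on in the injector and block uptake. That would be a real concern with exposed porous particles, but the smooth overcoat, rinse and wipe are there to prevent it. The brief aqueous rinse should remove little of these hydrophobic pesticides, and the matrix-matched standards undergo the same loss. They likewise account for binding to pulp, assuming comparable apples and equilibrated spikes.

Finally, could the injector step leave pesticide behind or damage the coating? A temperature of 280°C is near the upper end for this type of sorbent, but short desorptions should be tolerated and should release both compounds efficiently. Washing further limits carryover. A closing blank and standard would document stability, though nothing here calls for a drift correction.

So we divide 4,000 by each slope and report 20 µg/kg diazinon and 25 µg/kg chlorpyrifos in the apple pulp.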